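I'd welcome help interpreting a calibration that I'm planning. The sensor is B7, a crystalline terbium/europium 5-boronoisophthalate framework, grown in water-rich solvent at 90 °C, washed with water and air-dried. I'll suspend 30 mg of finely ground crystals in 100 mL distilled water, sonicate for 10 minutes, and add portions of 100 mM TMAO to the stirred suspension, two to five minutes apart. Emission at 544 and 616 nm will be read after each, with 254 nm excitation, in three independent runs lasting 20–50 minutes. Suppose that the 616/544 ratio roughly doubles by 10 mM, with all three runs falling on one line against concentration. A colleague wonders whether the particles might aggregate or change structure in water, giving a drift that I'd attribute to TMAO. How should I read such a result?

I picture what one crystallite goes through. It forms in hot, water-rich solvent, is washed with water and dried, then is ground, sonicated and stirred in much cooler water for under an hour. Fresh surfaces may hydrate or shed a little linker, but mostly during sonication, before the first reading. A framework that grew in water at 90 °C is unlikely to rebuild itself under these milder conditions, and doubling the ratio would take a substantial change around its emitting ions.

It may then stick to its neighbours. That alters scattering and how much material is in the beam, but each particle carries both terbium and europium, so the two bands change largely together. I could imagine a residual shift of a few percent, far short of twofold.

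The timing helps too. My crystallite reaches 10 mM after about 20 minutes in one run and 50 in another. If time in water drove the signal, the slower run should show a larger change at the same concentration. One common line argues directly against that, and also suggests that the particle has finished responding within the shortest wait.

I would therefore read the result as a real, concentration-dependent response to added TMAO, usable as a calibration in this medium with concentrations corrected for added volume. Aggregation or structural drift is an unlikely explanation, and a timed water-only run would be a simple confirmation. The curve alone does not establish the mechanism or selectivity in other media.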